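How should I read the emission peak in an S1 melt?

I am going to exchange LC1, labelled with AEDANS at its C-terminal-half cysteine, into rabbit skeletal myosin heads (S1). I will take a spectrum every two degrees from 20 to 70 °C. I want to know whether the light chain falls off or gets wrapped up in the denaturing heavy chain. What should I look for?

Each spectrum adds together the light from every dye in the cuvette, whether its chain is on a native head, loose in solution or caught in denatured protein. Your heads will give a blue step on heating. People usually call that burial, expecting a released chain to turn redder, but this chain emits about 5 nm bluer free than bound. Either of your two fates could therefore produce the step.

Start by measuring your labelled LC1 alone. Clear out unreacted dye, which can redden a sample, and collect repeat spectra of free chain and unheated S1 with the same label site, buffer and temperature. Then take the free chain through your ramp.

Should it never be bluer than unheated S1, release alone is ruled out, and you can pursue burial or aggregation. Should it be bluer anywhere, release is possible. Finding LC1 in a supernatant won't decide the matter, since some chains could leave while others become buried. Unless independent evidence shows release happening at the step and explaining its whole size, report a thermal change around the label.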